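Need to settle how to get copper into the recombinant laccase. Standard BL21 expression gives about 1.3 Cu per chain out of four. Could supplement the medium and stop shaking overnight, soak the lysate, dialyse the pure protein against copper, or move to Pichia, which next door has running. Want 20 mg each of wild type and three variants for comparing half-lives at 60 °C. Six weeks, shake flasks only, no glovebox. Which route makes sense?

I'd supplement the medium and stop the shaking. Assuming this is a bacterial, CotA-like laccase, low oxygen lets E. coli accumulate copper and load the enzyme as it folds, often approaching four per chain.

1. Grow wild type to an OD600 of about 0.6, then add 0.1 mM IPTG and 0.25 mM CuCl2. Shake for four hours at 25 °C, then leave static overnight.
2. Purify, dialyse away loose copper, and measure copper per chain by ICP or a colorimetric assay. Record A610/A280, the 330 nm shoulder and specific activity too. Cleave any His tag if you can, since it binds copper.
3. If you reach about 3.5 or better by week two, scale up all four proteins. Allow several litres each, as static cultures yield less.
4. Measure half-lives at matched protein concentration, ideally on two preparations each. Check every preparation's copper, because underloading can masquerade as a destabilizing mutation.

If loading falls short, add a lysate soak with 0.5 mM copper, treating all four alike. Dialysing pure protein against Cu(II) often leaves the trinuclear site incomplete, and Cu(I) works better but needs oxygen excluded.

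Pichia would eat much of your six weeks, and glycosylation can alter the half-lives. I'd choose it only if the laccase is fungal, in which case start cloning now.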